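An alignment program is meant to tell you where in the genome an RNA came from. In the mitochondria of diplonemids, a group of single-celled organisms, editing rewrites some stretches so heavily that the program stops matching them. Their source is right there, yet you go hunting for extra gene pieces. Alter what a search depends on, and something familiar gets classed as foreign.

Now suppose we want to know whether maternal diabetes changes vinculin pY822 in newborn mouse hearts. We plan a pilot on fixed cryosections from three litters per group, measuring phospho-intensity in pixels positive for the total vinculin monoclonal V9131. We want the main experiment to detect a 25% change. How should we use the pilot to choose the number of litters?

Before calculating, notice that a modified molecule gets counted only if a general-purpose detector accepts it, and modification can defeat recognition. Think of V9131 as the alignment program and phosphorylated vinculin as the edited RNA. Our pilot would give the mean and variance of a small remnant, and even a huge experiment could then miss the change.

We know that in developing mouse heart, pY822 sits chiefly in cytoplasmic puncta outside the V9131 pattern. A conformational change may be responsible. You can loosen an aligner's rules, but here you need an independent guide. So outline whole cardiomyocytes with alpha-actinin, set thresholds from negative controls, and measure background-subtracted pY822 throughout. Include non-phosphorylatable Y822F newborn hearts to verify the puncta. Then calculate your sample size from the variation between litters in that whole-cell measurement.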